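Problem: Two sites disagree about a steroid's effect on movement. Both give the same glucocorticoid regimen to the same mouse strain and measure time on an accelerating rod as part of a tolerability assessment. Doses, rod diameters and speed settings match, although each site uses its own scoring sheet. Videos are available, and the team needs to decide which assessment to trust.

Likely cause: Check what stops the clock. Mice often cling and circle with the rod before dropping. If treatment shortens that phase, a site stopping at the first circuit can miss the effect, while a site timing falls may wrongly blame coordination.

Fix: Rescore footage that continues to the fall or time limit, and repeat runs that were stopped early. Record total time, the number of passive revolutions, and walking time, which ends at the first complete revolution or equals the total if none occurs. Subtract walking time from total time to get the remainder. Compare all four measures by treatment and sex within each site, treating trials as repeated measures.

Reading the result: Time lost before the first revolution fits a coordination problem. Time lost only afterward, with fewer revolutions, points toward holding ability or motivation. Check weight and wire hanging before blaming weakness, and clear walking only if its confidence interval rules out a meaningful loss.

If revolutions are rare at both sites, look elsewhere for the disagreement.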